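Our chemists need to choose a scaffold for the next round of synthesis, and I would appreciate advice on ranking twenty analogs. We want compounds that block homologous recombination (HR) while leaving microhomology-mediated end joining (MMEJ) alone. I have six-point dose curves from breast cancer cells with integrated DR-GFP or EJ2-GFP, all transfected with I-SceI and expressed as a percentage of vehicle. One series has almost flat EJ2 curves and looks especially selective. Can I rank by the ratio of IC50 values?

Hold the ranking until you know what each analog does to uncut reporters. A flat curve can mean that MMEJ is untouched, or that repair falls while nuclease-independent GFP rises with dose. In the second case, your ratio would steer the chemists toward compounds that generate background. Only a single drug and reporter line provide precedent, so your series may be fine. Here is how to find out.

1. Repeat the titrations in both lines with and without I-SceI, including vehicle and keeping exposure constant. Include every analog, since relatives may behave differently.

2. Plot the nuclease-free curves first. Keep your existing fits where those curves stay at vehicle level. Withdraw a fit as confounded where the rise is sizable beside the I-SceI-dependent signal. Extra replicates will not rescue it, and subtraction assumes an additivity you have not established.

3. Retest affected analogs, plus a few unaffected comparators, on non-replicating plasmids digested before transfection. Give HR, MMEJ, non-homologous end joining, and the transfection marker different fluorophores. Favor 6-base microhomologies located 10 bases from the cut for better polymerase theta dependence.

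4. Add compound roughly two hours ahead of the DNA, collect flow data 24 hours after transfection, and verify an unchanged cell cycle distribution.

5. At each dose and in vehicle, transfect sister wells with intact reporters to cancel expression effects. Multiply positive cells by mean intensity, then divide the reporter's product by the marker's to obtain F. Fit your curves to 100 × F(cut)/F(intact), relative to vehicle.

6. Confirm that a polymerase theta inhibitor strongly suppresses MMEJ, and that a DNA-PKcs inhibitor nearly abolishes non-homologous end joining while boosting both other pathways. This verifies the substrates only.

Then calculate selectivity within one format. Plasmid assays use shorter exposures and lack replication and native chromatin, so avoid pooling their IC50 values with the others, and treat chromosomal selectivity as provisional.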